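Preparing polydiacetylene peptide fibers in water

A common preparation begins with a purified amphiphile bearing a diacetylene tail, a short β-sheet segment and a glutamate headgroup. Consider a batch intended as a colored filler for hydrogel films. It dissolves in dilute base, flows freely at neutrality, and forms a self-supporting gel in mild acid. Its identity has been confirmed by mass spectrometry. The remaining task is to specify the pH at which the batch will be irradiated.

The pH is selected from measured polymer formation. Gelation is an unreliable guide, since charge suppression can promote assembly while lowering reactivity. The probable cause is that neighboring diacetylenes must adopt a specific orientation to join. A freely flowing neutral solution may already contain suitably packed fibers and can outperform the acid gel.

Begin at pH 7, using approximately 5 mM amphiphile and no added salt, and prepare matching solutions at pH 5 and 9. Both directions matter, because excess charge can also impair the reaction. Record spectra over irradiation times spanning 30 seconds to one hour. Rank the conditions by integrated absorbance between 400 and 700 nm, then repeat at closer pH intervals near the maximum. A large ratio of 640 nm to 530 nm absorbance identifies ordered blue polymer. Neither quantity measures absolute conversion, and a successful sample may merely thicken.

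A neutral optimum has not been established for amphiphiles in general. The screen is therefore repeated for each new sequence, salt composition or lamp.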